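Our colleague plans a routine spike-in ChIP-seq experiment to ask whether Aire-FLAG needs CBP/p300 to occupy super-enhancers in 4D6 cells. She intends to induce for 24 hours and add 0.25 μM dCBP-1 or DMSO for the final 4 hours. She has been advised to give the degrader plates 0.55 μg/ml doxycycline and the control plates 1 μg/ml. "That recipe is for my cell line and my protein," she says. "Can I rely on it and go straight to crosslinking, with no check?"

No. Those doses are the right starting point, but she needs an immunoblot before committing to them.

The lower dose is meant to give both arms the same amount of Aire. In 4D6 cells, a full day of dCBP-1 or A-485 slightly increases inducible Gal4DBD-CTT, a fusion bearing Aire's CBP/p300-binding tail. Whether 4 hours of degrader at the end of a 24-hour induction does the same to Aire-FLAG is less certain. Timing matters, since with an 8-hour induction, 4 hours of either drug leaves Aire unchanged.

If her Aire does rise, the excess could conceivably disguise weaker binding. If it doesn't, cutting doxycycline could leave the drug arm short of protein and make binding look weaker than it is. Spike-ins correct for neither imbalance. She should proceed as follows.

1. Induce triplicate cultures for each arm with 1 μg/ml doxycycline for 24 hours, adding 0.25 μM dCBP-1 or DMSO at hour 20.
2. Prepare whole-cell SDS lysates and nuclear fractions, and immunoblot for FLAG within the linear range, normalising to a loading control.
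3. Confirm that CBP/p300 is depleted in those same samples.
4. Judge abundance from the whole-cell lysates, because a change confined to the nuclear fraction may reflect extraction or localisation.
5. If Aire is equal, keep 1 μg/ml in both arms. If it is higher with degrader, titrate doxycycline in that arm, beginning at 0.55 μg/ml, until the blot matches the control.

With the suggested recipe, Aire signal at super-enhancers falls. It also falls after 4 hours of 3 μM A-485, apparently with no doxycycline reduction, so equal doses need not conceal a loss, and the inhibitor gives her a way to corroborate the result.

Our recommendation is to run the blot first and crosslink at whichever doses give equal Aire in her own cultures.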